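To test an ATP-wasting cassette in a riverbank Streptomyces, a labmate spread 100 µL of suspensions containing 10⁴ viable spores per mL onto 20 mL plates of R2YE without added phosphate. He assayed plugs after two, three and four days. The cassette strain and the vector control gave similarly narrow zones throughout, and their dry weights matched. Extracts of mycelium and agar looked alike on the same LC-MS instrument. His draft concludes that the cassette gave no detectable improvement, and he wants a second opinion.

The usual approach is to read matching zones as a lack of benefit, and its flaw is that the control may have been switched on too. That can happen at around 10⁵ spores per plate, where crowding probably starves the cells and induces antibiotics without any engineered ATP drain. The remedy in that case is to compare strains at about 10³ spores.

His volumes show that he is already there, since 0.1 mL at 10⁴ per mL delivers 10³ spores. The narrow control zones on all three days agree with this, and they left ample room for an increase to show. The dry weights give no sign that poor growth concealed a gain, and LC-MS revealed nothing that the zones had missed.

The ordinary reading therefore stands. He should record no detectable improvement in this isolate under these conditions, giving the medium, inoculum and sampling times. Experience with this approach is mixed across laboratories, so anyone moving the cassette into another host should check that host's control activity afresh. His draft can go forward.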